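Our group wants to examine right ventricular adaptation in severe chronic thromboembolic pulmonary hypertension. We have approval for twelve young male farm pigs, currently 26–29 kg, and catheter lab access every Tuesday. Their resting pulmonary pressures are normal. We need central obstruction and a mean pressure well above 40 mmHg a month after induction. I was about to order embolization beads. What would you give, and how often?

Order size 0 silk instead, and cut it into sterile 15 cm lengths. Beads travel too far downstream and usually undershoot your target, even with chopped suture added. Long threads by themselves make durable plugs in the big arteries.

Book three consecutive Tuesdays for the left lung, the right lung and the left again. Through a long 6 Fr sheath, forcefully flush one thread at a time from a 10 mL saline syringe, anticipating 15–30 per visit. Keep the right cranial lobe perfused by delivering past its branch.

Record pressure throughout, on room air with normal carbon dioxide. Quit once the pulmonary mean passes 40 mmHg on the first Tuesday, 45 on the second and 50 on the third. Falling output, a systemic mean under 60 mmHg or total angiographic occlusion ends the visit immediately.

Four weeks later, the mean should be around 50 mmHg. Experience with this technique is limited, so confirm plug position angiographically in your first pigs, and allow for some fatal acute right heart failure.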